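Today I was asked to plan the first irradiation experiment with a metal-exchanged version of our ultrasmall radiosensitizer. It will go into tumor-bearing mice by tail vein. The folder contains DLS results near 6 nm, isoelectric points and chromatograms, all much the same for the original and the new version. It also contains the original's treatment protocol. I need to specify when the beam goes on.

DLS weights particles by the sixth power of diameter, so losing the smallest ones barely registers. The kidney is far more sensitive, because filtration drops steeply around 6–8 nm. Matching charge and retention do not settle clearance either. My version could still be circulating at the old treatment time.

I'll size the pair together by Taylor dispersion with ICP-MS, resolving fragments with a sum of Gaussians. Capillary radius r, mean elution time t and variance σ² give D = r²t/(24σ²). Thermal energy kT and viscosity η then give diameter as kT/(3πηD).

The size explanation is still a hypothesis, so the deciding measurement must come from animals. For both versions at treatment dose, I'll take at least three mice at the old interval, 1, 4 and 24 hours and one week. I'll assay each metal in blood, tumor, kidney, liver, spleen and in-field tissues.

The beam goes on once blood and surrounding tissue are low and tumor content remains high. If clearance happens between samples, I'll add points. Until then, that protocol line stays blank.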